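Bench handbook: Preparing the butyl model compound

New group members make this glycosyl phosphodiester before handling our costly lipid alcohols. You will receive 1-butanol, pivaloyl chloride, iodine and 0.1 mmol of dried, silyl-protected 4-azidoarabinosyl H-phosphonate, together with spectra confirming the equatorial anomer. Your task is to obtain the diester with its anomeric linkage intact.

1. Dissolve the sugar and butanol (5 equivalents) in dry 2,6-lutidine (1.5 mL). Unhindered pyridine can expel anomeric phosphorus, forming much N-glycosyl pyridinium salt, although this is documented only for the axial anomer.
2. Introduce pivaloyl chloride (4.5 equivalents) dropwise at room temperature. Check for completion by ³¹P NMR, because coupling takes most of a day and night.
3. Oxidise on ice for one hour with iodine (1.5 equivalents) in 50:1 lutidine/water (1 mL), since pyridine could still cause displacement now.
4. Destroy excess iodine with buffered thiosulfate and purify, anticipating around 40% yield.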